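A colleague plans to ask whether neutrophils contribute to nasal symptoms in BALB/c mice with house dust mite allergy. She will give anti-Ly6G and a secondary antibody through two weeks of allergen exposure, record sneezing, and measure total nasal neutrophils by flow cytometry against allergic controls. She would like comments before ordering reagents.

She should add Siglec-F. In female C57BL/6 mice first infected with *Bordetella pertussis*, this treatment lowers nasal Siglec-F+ neutrophils more dependably than Siglec-F− ones, so totals can hide survivors. Results differ among labs, and the pattern is not established in allergy, so she must check for it. Injected antibody blocks surface Ly6G, so she should stain it intracellularly, split CD11b+ Ly6G+ cells by Siglec-F, and compare each absolute count with same-day controls given isotype plus secondary. She should interpret sneezing only after confirming adequate loss of both.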